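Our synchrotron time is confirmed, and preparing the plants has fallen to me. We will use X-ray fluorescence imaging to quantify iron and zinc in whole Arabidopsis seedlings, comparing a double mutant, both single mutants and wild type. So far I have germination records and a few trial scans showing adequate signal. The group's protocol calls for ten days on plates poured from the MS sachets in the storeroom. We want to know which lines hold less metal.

The beam will record whatever the plates did to these seedlings, so the medium is my first job. Sachets of MS sometimes include citrate, which the standard recipe omits. At 50 µM, a level found in one product, it can pull down seedling iron and make a mutant look short of zinc. Using a single box for all four lines would not protect me, because each could react differently. Scanning a piece of agar for metals would not expose citrate either.

I will prepare standard MS from single salts and make three versions, with 0, 50 and 100 µM citrate, all at pH 5.7. Every line goes on every version and on the sachet medium, whose full ingredients I will request.

Little is known beyond one transporter mutant, so I will check ours by bulk digestion before we travel, using three pools of roughly 200 ten-day-old seedlings per combination. I will compare each mutant's ratio to wild type across media and test for a genotype-by-citrate interaction. Any line whose ratio shifts gets imaged with and without citrate, beside wild type, and its phenotype gets labelled conditional.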